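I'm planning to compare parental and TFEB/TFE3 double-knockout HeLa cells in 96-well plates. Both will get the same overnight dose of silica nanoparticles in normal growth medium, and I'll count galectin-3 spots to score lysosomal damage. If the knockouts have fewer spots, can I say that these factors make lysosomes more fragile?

You're reading a deletion as though it changed one property, but functions with common supports can go down together. Antibody mappers meet this when a sugar added to mask one site on HIV's envelope also blocks antibodies next door, inflating the first site's importance.

Your deletion might also reduce particle entry, making lightly loaded lysosomes look tough. Fed fibroblasts lacking both factors can accumulate less dextran and no detectable extra liposomal cholesterol, probably from reduced pinocytosis, so apparent protection may be failed delivery. Results differ among labs, and HeLa cells need their own check.

Measure uptake first, using labelled particles at several doses and early times. Wash, and confirm that the label is in lysosomes. Then dose each line to the same internal load, and claim a difference in fragility only if the gap persists.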